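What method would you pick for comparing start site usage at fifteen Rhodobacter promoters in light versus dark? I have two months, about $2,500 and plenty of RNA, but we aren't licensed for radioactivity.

I'd use targeted 5' RACE with Illumina sequencing, which gives single-base positions and relative start usage and should fit your budget and schedule.

Use three biological replicates per condition. Split each DNase-treated RNA into reactions with and without RppH, about 2 µg each, to distinguish primary starts from processed ends. Ligate an adapter carrying a UMI, then reverse transcribe at 55°C with a thermostable enzyme and pooled primers 100 to 150 bases downstream of the starts. Amplify with a GC-tolerant polymerase and buy about a million reads per library on a shared run. Pilot two promoters first.

Fluorescent primer extension with capillary analysis is a good fallback for strong promoters. Outsourced dRNA-seq is better for discovering starts genome-wide, but would stretch your budget.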